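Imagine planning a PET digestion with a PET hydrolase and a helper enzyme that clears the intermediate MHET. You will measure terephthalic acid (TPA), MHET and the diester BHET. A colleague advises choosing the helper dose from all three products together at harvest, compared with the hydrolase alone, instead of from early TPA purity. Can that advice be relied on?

Yes, it identifies which tested dose converts the most PET. Each product carries one ring from one 192.2 g/mol repeat unit, so:

Conversion = 192.2 × moles of (TPA + MHET + BHET) / initial PET grams.

Turning MHET into TPA leaves this sum unchanged, so purity cannot measure breakdown. Timing matters too: on dilute powder, free KL-MHETase lowers FAST-PETase's conversion at 24 hours, yet an intermediate dose raises it by 48.

Because labs' results disagree, check triplicates at 0, 1:3 and 1:1 molar helper-to-hydrolase, with hydrolase fixed, at 24 hours and harvest. Adopt the harvest leader, trying less helper if both mixtures lose.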